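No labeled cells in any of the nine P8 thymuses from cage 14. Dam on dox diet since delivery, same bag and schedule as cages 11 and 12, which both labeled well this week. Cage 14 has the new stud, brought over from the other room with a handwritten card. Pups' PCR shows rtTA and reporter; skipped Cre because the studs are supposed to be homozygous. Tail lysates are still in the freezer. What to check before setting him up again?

Run the Cre PCR on the frozen lysates with a known positive and an internal control. My bet is that the stud lacks the right Cre, since even a hemizygous male should pass it to about half his pups.

1. If all nine are negative, confirm with a fresh biopsy from him and replace him with a verified stud.
2. If Cre is present, run line-specific PCRs for Cre and rtTA and trace his card, because generic primers also detect the wrong line.
3. If the alleles are right, check that cage 14 actually received and ate the dox diet. Then test him with a proven dam, since his transgene could be silenced.

Hold off on pairing him meanwhile, and check any other litters he has sired.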